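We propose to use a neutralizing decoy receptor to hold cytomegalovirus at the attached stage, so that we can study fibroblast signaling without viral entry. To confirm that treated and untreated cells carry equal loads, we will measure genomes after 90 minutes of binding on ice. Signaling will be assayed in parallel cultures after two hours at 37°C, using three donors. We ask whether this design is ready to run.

My concern as reviewer is that an undemanding milestone certifies a more demanding one. A weakened process can often clear its first hurdle and so look sound. Fly larvae with broadly impaired hormone synthesis can manage one moult on extra cholesterol, probably through residual enzyme activity, and scoring that as rescue puts the defect in the wrong place.

The early milestone here is cold binding, which may mostly reflect tethering to heparan sulfate. The experiment needs virus to stay attached in the warm. If the decoy prevents that, the treated load will be overestimated, and weaker signaling will be credited to blocked entry when the cells simply hold less virus.

Equal binding on ice does not establish equal attachment. A decoy can leave it unchanged yet halve the particles retained at 37°C, although this is known for only one inhibitor and its cause is unproven. Please add a 20-minute exposure at 37°C, followed by 100 minutes in medium with the same treatment. Count total particles without protease stripping. Genome counts cannot score penetration, so also label capsid and envelope separately. Use the decoy as proposed only if warm loads match controls and envelope-free capsids are scarce.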